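Look quickly at a faint patch of pooled yeast, and you might dismiss the protein interaction that was meant to make it grow. But in these two-hybrid tests, a real interaction may switch on just a small minority of colonies. Nobody knows why. You see it by testing colonies one at a time.

Geneticists can be fooled too, when they ask which DNA-binding proteins are affected by variants in a tissue. A protein that matters in one cell type gets lost among variants from all the others, until the search is split by cell type. Both times, something concentrated has been spread thin.

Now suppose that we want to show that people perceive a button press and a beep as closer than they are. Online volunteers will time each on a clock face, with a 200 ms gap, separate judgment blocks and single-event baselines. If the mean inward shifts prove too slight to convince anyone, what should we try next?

Ask what went into those means, because a slight average may conceal a few enormous departures. Our rare colony is the trial on which someone reports the beep when asked about the press, or the reverse. Do that one time in twenty, and both means move inward by about 10 ms.

You might recruit more people, but that makes the artifact more significant. You might double the gap, but that doubles the artifact. Either way, you could announce binding where there is none.

No corrected mean can settle which you have, so go back to individual reports. Unlike colonies, they can't be sorted by eye, and trimming could remove real, intermittent binding. Instead, fit each person three ways: with their baseline distributions unchanged, with a fraction of reports swapped between events, and with causal inference, where events judged to be connected attract. Compare the fits by AIC, and reserve the perceptual interpretation for people in whom causal inference wins by about 2.5 or more.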